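When you grind dried ginseng root in a SPEX 6875D, a liquid-nitrogen mill with a magnetically driven impactor, the fastest rate gives coarser powder than an intermediate one. Milling at 10 cycles per second (CPS) gives about half the mean particle diameter that 15 CPS does. Choosing the maximum rate and adjusting only the duration therefore costs both time and fineness. At 15 CPS, size stops falling after about four 3-minute cycles, and even tripling the grinding time does not recover the loss.

The cause is unknown. The field might reverse before the impactor finishes its stroke, or fast milling might warm the sample or clump the fines. Choosing the rate by measured particle size works whatever the cause.

For dried, unroasted ginseng in this mill, use 10 CPS with four cycles of 3 to 4 minutes, and expect a surface-weighted mean diameter of roughly 15 µm, with some coarse particles remaining. Shorter cycles leave coarser powder, and longer ones gain nothing. The optimum is narrow, as 8 or 12 CPS gives powder at least half again as coarse. One workable cooling schedule is 5 minutes of precooling and 1 minute between cycles.

The maximum rate is still right when it already meets your size requirement or when you must reproduce a fixed protocol. Grinding longer also helps while size is still falling, provided it levels off fine enough for your purpose.

Whether the optimum holds across tissues, loads, vials or impactor mills is not established. Run a short comparison when you change any of these, or if your ginseng comes out much coarser than expected.

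1. Mill equal weighed loads from one batch at 8, 10, 12 and 15 CPS for four 3-minute cycles, at least twice each in mixed order.
2. Size every powder the same way by laser diffraction. Compare the surface-weighted mean diameter, D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ. Also compare the 90th-percentile diameter, which tracks the coarse fraction.
3. Take the rate that gives the finest powder if it beats your usual rate by more than the spread between repeats. Otherwise, keep your usual rate.
4. At the chosen rate, use the shortest duration beyond which size stops falling.

Settle the rate before tuning the duration, and when size stalls at a high rate, try a lower rate before adding cycles.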